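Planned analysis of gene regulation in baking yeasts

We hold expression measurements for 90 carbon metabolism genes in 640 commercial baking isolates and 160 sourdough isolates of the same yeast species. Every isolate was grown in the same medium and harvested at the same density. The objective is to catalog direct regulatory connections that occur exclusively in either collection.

A natural first move is to reduce the commercial collection to 160 isolates, since its greater power makes weak common connections look exclusive. We will do so only for the sourdough catalog. For the commercial catalog, discarding data usually erases enough true connections to outweigh the fairer comparison.

We will fit causal graphs to repeated resamples and record each connection's selection rate. Rates C and S will come from bootstraps of all 640 commercial and all 160 sourdough isolates, drawn with replacement. Rate M will come from subsets of 160 commercial isolates, drawn without replacement.

The commercial catalog will be ordered by C − S, and the sourdough catalog by S − M. Using M costs no sourdough power and tends to subtract less, so AUROC is generally unchanged or better.

Evidence beyond sparse linear Gaussian networks is limited. Simulations with our collection sizes and realistic expression distributions will therefore determine the algorithm and F1-maximizing thresholds. They will also show whether S − C offers better precision-recall performance. All entries will be labeled provisional, since weak common connections can remain.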